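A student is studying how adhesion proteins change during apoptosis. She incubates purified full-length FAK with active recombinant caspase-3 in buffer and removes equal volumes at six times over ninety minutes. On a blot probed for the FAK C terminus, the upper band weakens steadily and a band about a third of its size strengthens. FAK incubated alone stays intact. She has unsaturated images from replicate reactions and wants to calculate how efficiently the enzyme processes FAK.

The reaction contains only two purified proteins in buffer, which determines the terms that belong in the model.

Let P be the parent concentration and S the concentration of the small species. In general,

dP/dt = a − kP − bP

dS/dt = kP + r − cS.

Here k describes cleavage, a and r describe synthesis, and b and c describe other losses.

In stressed cells, P can fall and S can rise even when k is zero. DNA damage can raise r by inducing FRNK, a separately transcribed protein matching FAK's C terminus, while independent FAK degradation raises b. Such data require a test of whether S still appears without the parent.

This tube has no transcription or translation machinery, so a and r are zero. Stable FAK in the enzyme-free control makes b negligible. The ordinary cleavage reading therefore holds, and

dP/dt = −kP, giving ln(P/P₀) = −kt.

With substrate well below Km and a constant active enzyme concentration E, the Michaelis-Menten equation gives k = (kcat/Km)E. The procedure follows from this.

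1. Subtract background and use a FAK dilution series to confirm that signal is proportional to amount.
2. Divide each parent signal by its time-zero value and fit an exponential decay to obtain k. Use the parent because fragments can transfer differently or be cut again.
3. Measure E by active-site titration, since some enzyme may be inactive, and check that activity lasts through the incubation.
4. Halve the starting FAK, which should leave k unchanged. Then halve E, which should halve k. If these checks fail, revisit the concentrations and kinetic assumptions.
5. Report k/E in M⁻¹ s⁻¹, with its variation across replicates.

This apparent efficiency includes every cut that removes full-length FAK. Assigning it to one bond would require identifying the fragment ends and testing site mutants.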